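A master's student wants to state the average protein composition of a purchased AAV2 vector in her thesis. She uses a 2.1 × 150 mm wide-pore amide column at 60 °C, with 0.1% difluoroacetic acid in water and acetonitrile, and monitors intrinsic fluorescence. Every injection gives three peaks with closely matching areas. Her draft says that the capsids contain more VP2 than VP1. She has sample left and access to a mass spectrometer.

**Question 1. Do her data justify that sentence?**

They do not yet justify it. Her separation is amide-HILIC, in which partitioning into a water-rich surface layer is considered exothermic. Heat therefore reduces retention, and VP1 spills into the area integrated as VP2. At 60 °C, the VP1:VP2 ratio can read about twofold low, which may invert the ranking. The bias recurs with every injection and can leave three distinct maxima, so neither of her reassuring observations excludes it.

**Question 2. What should she do at the instrument?**

Above all, she should bring the column down to 25 °C. She can load at 85% acetonitrile and try a gradient from 64.5% to 58.5% over 21 minutes at 0.1 mL/min, leaving time for later peaks. VP3 should emerge first, followed by VP1 and then VP2. A minor peak between VP3 and VP1 probably holds modified VP3 and should be integrated on its own.

She should then repeat the run at 45 and 60 °C. An exchange of area between VP1 and VP2, with little change in their sum, signals overlap. Resolution of that pair decides her final temperature, provided recovery and carryover are satisfactory. This check matters because 25 °C rests on sparse evidence and may not be the optimum for her column.

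**Question 3. How should she calculate and report the composition?**

For each protein, copies equal 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A standing for area and W for the number of tryptophans. This approximate correction reduces AAV2's VP1:VP2 ratio by about a fifth and does nothing to undo overlap.

She should compare the answer with deconvoluted intact MS, summing extracted ion areas over each protein's proteoforms and normalizing to 60. Neither detector gives absolute composition, so her thesis should call the values estimates and state the temperature. If overlap remains and MS is unavailable, she should give VP1 and VP2 as one figure.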